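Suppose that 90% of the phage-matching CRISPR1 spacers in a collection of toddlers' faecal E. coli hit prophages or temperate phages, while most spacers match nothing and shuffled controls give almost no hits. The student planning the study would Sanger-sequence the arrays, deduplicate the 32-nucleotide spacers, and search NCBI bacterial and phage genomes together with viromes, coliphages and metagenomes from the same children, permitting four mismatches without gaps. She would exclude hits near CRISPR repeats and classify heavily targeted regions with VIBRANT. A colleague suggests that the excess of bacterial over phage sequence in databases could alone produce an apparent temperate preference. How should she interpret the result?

The colleague's suggestion can be given a size. Turning an even split into 90:10 requires temperate targets to be about nine times more detectable than virulent ones. Databases contain roughly hundreds of thousands of E. coli genomes, each with several prophages, against a few thousand coliphage genomes, so the raw imbalance looks ample.

However, detection saturates. Each deduplicated spacer counts once, whether it matches one prophage or ten thousand, and much of the bacterial excess is repetitive. What matters is coverage of phage diversity. The major virulent coliphage groups are well sampled, four mismatches admit targets with 87.5% identity, and the children's viromes and coliphages add local representatives. If roughly a fifth of all spacers hit temperate elements, an even split would require another fifth to target virulent phages, with nearly nine in ten of those escaping every source. The unmatched majority leaves room for this, especially as E. coli spacers can be old, but a smaller bias that inflates the percentage is more plausible.

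Chance matching is a lesser concern. A random site matches with a probability of roughly 2 × 10⁻¹³, giving about 0.02 hits per spacer across 10¹¹ distinct positions, and the shuffled controls confirm a low background.

She should read the result as a real predominance of temperate targets among identifiable phage-matching spacers, which database size alone is unlikely to explain. Reporting the phage-only and child-derived searches separately would test that reading directly. The 90% should not be extended to unmatched spacers or taken as preferential acquisition per encounter, since these bacteria may simply meet temperate phages more often.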